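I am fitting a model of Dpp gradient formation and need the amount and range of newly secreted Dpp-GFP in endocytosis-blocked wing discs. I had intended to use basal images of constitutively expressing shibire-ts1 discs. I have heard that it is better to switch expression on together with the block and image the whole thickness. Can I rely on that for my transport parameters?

Your model describes new protein, while your images would sample one surface of tissue that already contained tagged Dpp. For cholesterol-modified Hedgehog-GFP, the expression scheme matters. Blocked constitutive discs show basal membrane buildup as well as puncta, but protein induced with the block is largely punctate, with no visible basal buildup. Basal imaging then undercounts arrival. Should Dpp behave similarly, your fit would absorb that error into its transport parameters.

You can rely on simultaneous induction to avoid a preexisting tagged gradient, and on complete stacks to cover the depths you would have skipped. Treating the fitted values as those of native Dpp would be a further assumption.

Use Gal80ts with shibire-ts1, supplying wild-type Dynamin and a marker in the source. Shift from 18°C to 32°C for 8 or 24 hours, include uninduced and unblocked controls, and section optically about every 0.5 µm. Compare basal signal in several constitutive and induced discs under matching blocks and settings. Fit the model to the depth-summed profiles from the induced discs.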